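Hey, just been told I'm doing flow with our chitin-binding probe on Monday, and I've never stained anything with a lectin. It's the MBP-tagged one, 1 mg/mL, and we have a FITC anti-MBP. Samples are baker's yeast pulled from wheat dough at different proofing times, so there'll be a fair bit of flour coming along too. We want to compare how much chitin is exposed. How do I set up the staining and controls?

MBP binds starch, so do both staining steps in PBS with 1% BSA and 10 mM maltotriose, keeping 1 mM in the washes. Maltose binds MBP less tightly and may leave some probe on the flour. Disperse dough in cold PBS, let flour settle briefly, filter at 40 µm, fix in 2% formaldehyde for 20 minutes and wash.

Incubate a million cells in 100 µL with 10 µg/mL probe (1:100) for 30 minutes. Wash twice, add anti-MBP at its recommended dilution for 30 minutes in darkness, and wash twice more. Beforehand, try 2 to 30 µg/mL on cultured yeast in the same buffer, checking microscopically for bright bud scars.

Include unstained, antibody-only, equimolar free MBP and chitin-preabsorbed probe controls. Set gates using cultured yeast and stained yeast-free dough, since small starch granules overlap yeast. Blocking may be incomplete on granules, so check free MBP on that dough with and without maltotriose.

Stain all timepoints together and compare background-subtracted median FITC at similar forward scatter, because larger, older cells carry more scars.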